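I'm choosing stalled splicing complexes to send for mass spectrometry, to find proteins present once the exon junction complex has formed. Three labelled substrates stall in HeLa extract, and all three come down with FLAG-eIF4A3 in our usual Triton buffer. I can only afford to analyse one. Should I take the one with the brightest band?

Brightness could mislead you, because gentle buffer also preserves eIF4A3 that was recruited but never clamped onto RNA. Repeat the splicing with FLAG-eIF4A3 or FLAG-Y14 present from the start. Split each reaction, adding 1% Empigen BB to one half throughout binding and washing, and skip crosslinking. Empigen removes loosely associated eIF4A3, whereas deposited eIF4A3–MAGOH–Y14 holds together, so even indirectly bound Y14 retrieves RNA. Choose a substrate that both baits recover above tag-only background in Empigen, relative to input. Include normal spliced mRNA to check yield, since recovery may not be lossless.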